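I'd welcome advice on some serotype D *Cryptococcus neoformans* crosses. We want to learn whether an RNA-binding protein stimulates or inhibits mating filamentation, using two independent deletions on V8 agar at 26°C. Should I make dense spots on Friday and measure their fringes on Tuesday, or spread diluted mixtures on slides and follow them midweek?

Consider what passes unseen over that weekend. When a stimulus provokes a short-lived response, a delayed reading captures mostly its decline. Kidney physiologists meet this when trypsin boosts a sodium current for a few minutes, after which it falls, probably through channel breakdown.

Your stimulus is mixing, and Tuesday's fringe could make an inhibitor look like a stimulator. Mutants missing a mating repressor can filament by about 8 hours but later trail wild type at the edge, probably because they finish early. That isn't seen in every lab, so include a few spots to test it.

Base your answer on the slides. Match cell counts, dilute until interior cells lie apart but wild type still filaments, and keep the agar moist. Photograph the interior at 8–9, 18 and 44 hours. If the deletions start sooner and have more filaments there, the protein is inhibitory.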